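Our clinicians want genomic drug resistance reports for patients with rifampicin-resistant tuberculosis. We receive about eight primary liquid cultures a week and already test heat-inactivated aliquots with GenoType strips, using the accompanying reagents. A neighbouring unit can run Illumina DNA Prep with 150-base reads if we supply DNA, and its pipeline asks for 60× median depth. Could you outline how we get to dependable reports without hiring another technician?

Reliable calls need adequate coverage, and your existing GenoLyse reagents may provide it. Moving straight to CTAB for fear that alkaline denaturation blocks tagmentation would cost over eight hours a batch, when purified GenoLyse DNA can perform similarly.

1. Lyse saline-washed, DNase-treated, inactivated cells, allowing ten minutes at 95°C. Precipitate the cleared supernatant with sodium acetate and cold ethanol, wash and dry the pellet, and dissolve it in 20 µL of water. Finish with 20 µL of AMPure XP beads.

2. Check that a mycobacterial target near 600 bp amplifies, then inspect library concentration and size. Do not substitute Xpert buffer, whose high yields can conceal extracts that fail both PCR and library preparation.

3. Budget roughly 20× median depth per million individual reads. Four million per culture should leave some margin, which you can adjust after a pilot.

4. Validate before reporting. The modest evidence available shows feasibility but not resistance-calling accuracy. Compare calls with matched CTAB extracts and susceptibility results, including scanty cultures, and report poorly covered resistance genes as indeterminate.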